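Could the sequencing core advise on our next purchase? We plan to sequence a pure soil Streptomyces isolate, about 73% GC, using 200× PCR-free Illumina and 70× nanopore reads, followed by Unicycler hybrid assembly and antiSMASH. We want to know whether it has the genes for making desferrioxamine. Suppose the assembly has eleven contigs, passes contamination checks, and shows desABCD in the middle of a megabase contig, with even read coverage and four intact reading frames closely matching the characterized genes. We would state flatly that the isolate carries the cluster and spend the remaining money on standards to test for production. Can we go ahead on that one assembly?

The first thing I would wonder about at 73% GC is whether parts of the genome were poorly sampled. Much of that bias comes from amplification, though, and you have PCR-free libraries plus nanopore reads. Even coverage across the locus would settle it for the region you care about. Nanopore indels could disrupt gene calls, but deep Illumina data should correct them, and such errors tend to break real genes. They would not create four convincing ones.

Next is the fragmented assembly. Unicycler was designed with circular bacterial genomes in mind, whereas Streptomyces chromosomes are generally linear, often with long terminal repeats. Their large modular polyketide and peptide synthetase genes can also misassemble. That would matter if you were claiming a finished genome or the absence of a pathway. But desABCD is a compact operon of roughly five kilobases without those repeated modules, short enough for single nanopore reads to span, and yours would sit far from either contig end.

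Could it belong to another organism, or be a different siderophore pathway? A pure isolate, clean contamination checks and an evenly covered megabase contig make a stray source very unlikely. An antiSMASH siderophore label alone would leave the product uncertain, but four adjacent, intact genes closely matching the characterized set are much more specific. The cluster is also widespread in Streptomyces, so finding it would be unsurprising.

What sequence leaves open is whether the genes are expressed and which desferrioxamines result, and that is what your purchase addresses. Since iron represses the operon, use iron-limited medium for that test.

Yes, go ahead on the one assembly. With those results I would be very confident stating that the isolate carries the cluster, and I would buy the standards, with desferrioxamines B and E as the natural choices.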